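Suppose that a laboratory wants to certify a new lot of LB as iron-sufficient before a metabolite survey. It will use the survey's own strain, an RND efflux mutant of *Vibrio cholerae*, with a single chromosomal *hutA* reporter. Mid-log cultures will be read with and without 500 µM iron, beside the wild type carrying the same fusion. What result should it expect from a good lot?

Most readers would first worry about plasmid copy number, but a chromosomal fusion removes that concern.

More important is that the sensor is an altered living cell, and both the alteration and the supplement could act on how it generates its signal. When that happens, the reading moves without the quantity of interest having to move. Drug screens against dormant malaria parasites show this: counts can rebound at doses toxic to the host cells, possibly because damaged parasites vanish only when a healthy host clears them.

Here the vulnerable step is *hutA* transcription, which is repressed by Fur but also induced by the Cpx envelope stress response. Efflux loss activates Cpx, apparently through retained siderophore. Even a good lot will therefore give a high mutant reading that falls with iron, and the laboratory could discard sound medium.

In this mutant in LB, elevated *hutA* reflects CpxR activity while other Fur targets are unchanged. The fall with iron cannot identify starvation, because iron turns Cpx off, as does deleting the siderophore synthesis gene *vibF*. To judge the lot, measure *irgA*, *tonB1* and *vibF* too, and include *cpxR* deletions of both strains. Flat companion genes, with a *hutA* difference that vanishes without CpxR, give no evidence that the mutant lacks iron in this lot.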